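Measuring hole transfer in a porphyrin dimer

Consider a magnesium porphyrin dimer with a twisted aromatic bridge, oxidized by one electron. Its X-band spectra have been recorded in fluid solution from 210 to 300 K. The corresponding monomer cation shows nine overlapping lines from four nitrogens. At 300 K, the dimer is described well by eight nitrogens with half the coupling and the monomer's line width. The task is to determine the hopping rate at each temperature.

Such agreement is easily overinterpreted. The monomer's apparent width includes unresolved proton couplings, whose contribution hopping reduces by as much as √2. Hopping at a finite rate k also broadens lines, by approximately Δω²/(8k) for an angular frequency difference Δω between sites. The two effects can hide each other. The fit therefore does not show that protons are negligible or that the fast limit has been reached, and nitrogen-only exchange simulations may still fail.

A sound analysis has six steps.

1. Fit the nitrogen couplings of a monomer that includes the bridge.
2. Record proton ENDOR of both compounds in frozen solution, for example by Q-band Mims ENDOR at 80 K. Agreement supports using the monomer's couplings for the dimer.
3. Simulate these spectra before accepting DFT couplings, which can exaggerate the spin on the bridge. If necessary, fit the fraction of spin on the porphyrin core, retaining the DFT pattern within each fragment, and recompute the tensors from distributed point dipoles. Dipolar tensors have no isotropic part, so supply contact terms as well, for instance by rescaling the DFT values.
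4. Build a two-site exchange model containing the nitrogens and the largest isotropic proton couplings. A nucleus couples only when the hole occupies its ring.
5. With exchange made negligible, use this same model to refit the monomer's residual width at every temperature. This step is essential, because the original width already contains the protons just added.
6. Hold these widths constant and vary only k for the dimer. Report the range of rates that keeps the root-mean-square deviation within 5% of its minimum.

Two controls complete the work. A fully delocalized dimer of similar size reveals temperatures at which slow tumbling broadens the lines, and these are excluded from Eyring analysis. Comparing monomer and dimer near-infrared bands helps to identify coherent delocalization, for which this model is invalid.

Experimental support is still narrow. Theory suggests that omitting protons overestimates rates, but fit with and without them to measure the bias in your own system.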